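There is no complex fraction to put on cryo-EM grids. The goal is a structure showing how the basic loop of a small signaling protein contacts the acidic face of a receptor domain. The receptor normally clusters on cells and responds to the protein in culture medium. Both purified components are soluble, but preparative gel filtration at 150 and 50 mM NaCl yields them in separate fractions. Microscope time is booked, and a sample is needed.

Even 50 mM NaCl can screen an isolated charged contact. Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2, and, provided they stay soluble, use it for mixing, chromatography and grid preparation. Even 10 mM may be too much, although that threshold rests on one pair, so test yours. Choose fractions by SDS-PAGE co-elution against single-protein runs, accepting that free basic protein may stick to the resin. Before freezing, confirm binding by thermophoresis in matching buffer. Low salt favors nonspecific contacts, so the structure's physiological relevance needs separate testing.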